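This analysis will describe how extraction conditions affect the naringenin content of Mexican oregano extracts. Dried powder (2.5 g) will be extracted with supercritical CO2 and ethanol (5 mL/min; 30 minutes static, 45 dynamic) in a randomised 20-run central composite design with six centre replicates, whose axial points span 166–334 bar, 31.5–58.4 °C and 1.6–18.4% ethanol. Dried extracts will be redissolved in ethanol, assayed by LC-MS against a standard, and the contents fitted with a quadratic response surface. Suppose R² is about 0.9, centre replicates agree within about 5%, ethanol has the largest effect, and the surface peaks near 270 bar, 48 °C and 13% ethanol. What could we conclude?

Let's first place the peak within the design. The centre is 250 bar, 45 °C and 10% ethanol, so our peak sits about 0.4, 0.4 and 0.6 coded units away, well inside the sampled region. Could the quadratic be following noise? We have ten coefficients from twenty runs, and an R² of 0.9 adjusts to about 0.8. With 5% repeatability and smoothly varying solubility, misfit could shift a broad maximum somewhat, but is unlikely to invent the main trend.

Next we ask what differs between extracts and standard. More ethanol extracts more polar material, which could suppress ionisation unequally between runs, so that error needn't cancel. But it would have to rival the largest effect in the design, which is unlikely for a prominent flavonoid after dilution and chromatography. Ethanol should also help on chemical grounds, because naringenin dissolves poorly in neat CO2.

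We can conclude that ethanol fraction is the strongest influence over these ranges, and that naringenin content is highest in the neighbourhood of 270 bar, 48 °C and 13% ethanol. That is a predicted optimum, which a run there would confirm. It describes how rich the extract is, and we would multiply by extract mass to get recovery from the plant.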